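Near −70 millivolts, a cortical neuron's sodium leak can look deceptively small. Physiologists enlarge the leak by lowering calcium and magnesium, then measure how much current gadolinium blocks. But gadolinium apparently also blocks an unidentified current flowing the other way, and the two losses partly cancel.

Any inhibitor with two opposing effects on one measurement can make its target seem unimportant.

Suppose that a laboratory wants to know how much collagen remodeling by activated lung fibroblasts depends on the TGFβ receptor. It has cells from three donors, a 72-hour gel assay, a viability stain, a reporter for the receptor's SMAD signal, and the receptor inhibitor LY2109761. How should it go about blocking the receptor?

Here too the answer will be a subtraction, with LY2109761 in place of gadolinium and rearranged collagen in place of current. Any remodeling that the drug provokes will be deducted from the receptor's apparent share.

In skin fibroblasts, that share can vanish. The drug suppresses remodeling near 2 µM, yet at 20 µM induces it without added TGFβ, probably by an off-target route through MEK–ERK signaling. Cells stay alive and SMAD stays silent. Whether lung cells follow suit needs checking.

Physiologists seek a voltage where interference is minimal, and this laboratory should seek such a dose. Measure remodeling across threefold steps from 0.25 to 20 µM, with and without TGFβ. Drug-only gels that exceed the solvent baseline reveal stimulation. Adopt the lowest dose that silences SMAD and reduces remodeling without activating ERK or killing cells.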